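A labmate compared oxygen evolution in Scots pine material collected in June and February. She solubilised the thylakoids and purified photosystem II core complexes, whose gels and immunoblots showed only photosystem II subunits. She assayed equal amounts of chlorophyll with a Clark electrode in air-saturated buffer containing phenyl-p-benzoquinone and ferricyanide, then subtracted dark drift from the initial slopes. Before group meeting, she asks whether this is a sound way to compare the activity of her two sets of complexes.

She should keep the assay as it is and compare the initial rates. The deciding fact is that her chamber holds purified photosystem II cores.

Pine samples do cause trouble when they are assayed as whole thylakoids. Those membranes consume oxygen in the light, apparently around photosystem I, even with artificial acceptors present, and they do so more strongly after cold acclimation. For them, the buffer must be purged to zero oxygen with nitrogen before and just after sample addition, or the seasonal loss is exaggerated.

Her purification has removed photosystem I and the rest of the electron transport chain, along with any flavodiiron proteins, the likely agents of that uptake. There is consequently no reason to add a purge.

She can calculate µmol O₂ per mg chlorophyll per hour in the usual way, as drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg), and show the variation among independent preparations. Her conclusion should describe the activity of the isolated complexes, which is what she set out to compare.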